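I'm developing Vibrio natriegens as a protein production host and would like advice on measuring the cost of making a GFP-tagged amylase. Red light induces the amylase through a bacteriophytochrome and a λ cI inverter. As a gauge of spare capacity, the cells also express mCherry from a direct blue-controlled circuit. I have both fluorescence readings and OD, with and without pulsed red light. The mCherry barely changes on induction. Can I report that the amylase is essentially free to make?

A flat reading can arise when nothing affects the gauge, or when two influences trade places. Before induction, your cells make cI to keep amylase off, and high cI can depress a circuit with no designed cI target. Induction lowers cI while adding amylase. Relief from one could mask the cost of the other, so you cannot yet call the protein free.

First, chart the expected regulators under every light combination. Mark the conditions without red as high in cI and potentially low in mCherry. Verify that the blue plasmid has no cI inverter, since two would share repressor and require both lights for strong output.

Second, measure both proteins across crossed red and blue intensities, starting from zero. Convert pulses to averages by multiplying peak intensity by the fraction of time lit. Include dim red, since half-maximal responses can occur near 1–2 µW/cm², and watch for amylase induction by bright blue.

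Third, fix blue where mCherry is expressed and compute R as mCherry with amylase on divided by mCherry with amylase off, using background-corrected fluorescence per OD. R above one favors repressor-associated suppression, and R below one favors burden. Your value near one is ambiguous.

Fourth, test the red sensor without the inverter. Any dependence that disappears implicates the inverter, but two flat results would not settle your question. This construct reverses the light response and may produce around sevenfold less amylase.

Fifth, retain the inverter and delete the amylase fusion. If red now raises mCherry, suppression was probably hiding a cost. A cI variant unable to bind DNA would address whether binding is necessary. These last two tests are logical but have not been demonstrated.

The effect is known from just one E. coli strain and is not universal, so rely on these controls to establish what happens in your host.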